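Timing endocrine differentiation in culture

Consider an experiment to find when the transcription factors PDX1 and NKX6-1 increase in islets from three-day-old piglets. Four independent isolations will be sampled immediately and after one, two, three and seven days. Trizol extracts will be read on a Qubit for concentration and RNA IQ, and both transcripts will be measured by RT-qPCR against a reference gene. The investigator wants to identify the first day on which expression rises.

An apparent rise can be interpreted only if the RNA is comparably intact on both sides of it. In neonatal pig islets, RNA from days 0 and 1 is typically heavily degraded, with an electrophoretic RNA integrity number (RIN) near 2 to 3 and considerable scatter on day 1. The dye-based IQ score can remain acceptable in these very samples, for reasons that are unknown. Evidence on their performance is sparse, but it points to delayed or unquantifiable amplification. Improving RNA quality can thus be mistaken for the onset of expression.

The essential step is to measure RIN on a Bioanalyzer before cDNA synthesis, regarding the first two time points as degraded until shown otherwise. A laboratory without that instrument can try a TapeStation or examine the 28S and 18S ribosomal bands on a denaturing gel.

Next, a threshold is chosen. Equal masses of RNA, including the poorest extracts, are reverse-transcribed, and unnormalised reference-gene Ct is plotted against RIN. The threshold lies where declining RIN starts to push Ct up. Samples below it are excluded, and the surviving groups are checked for similar integrity. Adding IQ values to the plot shows whether that score flags every bad extract. Unless it does, electrophoresis remains the screen.

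Finally, the time window is fixed. When whole early time points fail, day 3 is a workable beginning, and day 2 can be judged on its own traces. Early samples also contain RNA from acinar cells, which are barely visible by day 3, so a good early RIN does not make a measurement specific to islets. Short amplicons are worth trying for indispensable degraded samples, but the results remain exploratory, since even the usually short TaqMan assays are affected.

The investigator should date a rise only within the run of days that pass, and leave earlier timing unresolved.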